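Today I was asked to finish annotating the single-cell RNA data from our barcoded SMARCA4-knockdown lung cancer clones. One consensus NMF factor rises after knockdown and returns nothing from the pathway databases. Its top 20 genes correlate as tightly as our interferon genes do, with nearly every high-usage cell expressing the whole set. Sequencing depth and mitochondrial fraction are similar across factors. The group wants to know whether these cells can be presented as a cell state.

The usual approach is to name a state from a factor's leading genes, which misleads when NMF has pooled cells that each express a different subset. That problem shows up as weak coexpression among the genes and little resemblance among the cells. Here the genes are tightly correlated, and nearly every high-usage cell expresses them all, so these cells do share a program. The empty search only means that the databases have no match. I will annotate it as usual, naming the state after its leading markers and noting that its function is unknown.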